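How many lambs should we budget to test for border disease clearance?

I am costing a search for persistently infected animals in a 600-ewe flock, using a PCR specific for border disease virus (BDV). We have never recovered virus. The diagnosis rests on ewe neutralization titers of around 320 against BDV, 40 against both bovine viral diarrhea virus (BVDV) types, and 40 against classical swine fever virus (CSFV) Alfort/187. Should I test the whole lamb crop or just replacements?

Confirm the diagnosis before buying kits, because a BDV-specific PCR could miss the virus you actually have. Alfort/187 represents only CSFV genotype 1. Antibodies to a CSFV-related ovine pestivirus can react poorly with it, moderately with BDV and very strongly with genotype 2. BDV may have won simply because the best match was missing.

Have the stored sera retitrated side by side, to endpoint, against two genotype 2 strains (Diepholz and Catalonia01, for example), Alfort/187, both BVDV types and two BDV strains, one of them local. Include the ovine virus if the laboratory has it. For each ewe, take the top titer per species without averaging, and divide the largest by the next.

If BDV consistently leads by four or more, cost your screen as a BDV search. If genotype 2 beats BDV and BVDV by that much, suspect the CSFV relative and contact the veterinary authority, since serology cannot exclude swine fever. Then choose your PCR after sequencing RNA from placentas or weak lambs. That check matters because the antibody pattern rests on limited evidence.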